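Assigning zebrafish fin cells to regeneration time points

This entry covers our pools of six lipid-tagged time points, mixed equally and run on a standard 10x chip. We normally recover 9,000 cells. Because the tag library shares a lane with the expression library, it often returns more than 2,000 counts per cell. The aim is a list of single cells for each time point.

Most people would give every read to HTODemux. At this depth, however, it can discard real singlets as doublets, as can GMM-Demux.

1. Use deMULTIplex2 or demux_tags, because they cope better with deep libraries.
2. Calculate expected doublets from loading, which sequencing cannot alter. Multiply 0.8% per 1,000 cells by (1 − Σp²), where p is each sample's share. Our pools give 6%.
3. Downsample reads in triplicate to several levels between 0.1% and 50%. Run your caller and HTODemux on the same barcodes, including at full depth. Doublets rising past 6% signal overcalling. Evidence for the effect is slim, so measure it in our fish.
4. Check for missing doublets and excess unassigned cells after any switch. Both hashSolo and loosened hashedDrops can let doublets through, while default hashedDrops can strand good cells.
5. If you must use HTODemux, thin counts or tighten its threshold, then recheck, since no setting suits every library.
6. Request reads beyond about 100 counts per cell only for noisy libraries, because clean ones gain little.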